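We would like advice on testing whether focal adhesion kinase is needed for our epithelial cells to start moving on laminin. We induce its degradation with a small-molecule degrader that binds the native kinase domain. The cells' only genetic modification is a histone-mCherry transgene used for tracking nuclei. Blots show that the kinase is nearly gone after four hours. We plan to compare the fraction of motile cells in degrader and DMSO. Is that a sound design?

Yes, that comparison suits your question. Degradation experiments can miss an effect when a degron and fluorescent protein are fused to the target and weaken it beforehand, so that vehicle cells already resemble a knockdown. Your degrader binds the native kinase, and mCherry sits on a histone. The DMSO cells therefore contain normal, untagged kinase, and there is no tag on it to redesign or validate.

Split one culture into degrader and matched DMSO arms. Treat for four hours, and keep the compounds present while imaging on laminin. Blot parallel wells to confirm that depletion lasts through the movie, and check viability.

Set a displacement threshold in advance and score the fraction of all tracked cells that exceed it, since speed among moving cells may stay normal. For each of at least three biological replicates, calculate 1 − I/V, where I is the motile fraction with degrader and V is that with DMSO. Report the mean and its uncertainty.

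As with any degrader, include a matched analog that cannot recruit the ligase, to separate protein loss from inhibition by binding.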